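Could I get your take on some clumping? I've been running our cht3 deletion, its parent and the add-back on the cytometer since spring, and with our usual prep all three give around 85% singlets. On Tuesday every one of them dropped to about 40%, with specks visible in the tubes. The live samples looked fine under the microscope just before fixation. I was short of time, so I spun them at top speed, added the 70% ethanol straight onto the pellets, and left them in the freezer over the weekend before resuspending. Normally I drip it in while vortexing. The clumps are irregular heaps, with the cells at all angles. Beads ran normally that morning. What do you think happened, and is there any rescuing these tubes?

The fixation almost certainly did it. Ethanol poured onto a hard pellet fixes the cells stuck together, which explains the irregular heaps in all three strains. The weekend in the freezer is harmless.

Rescue is worth trying, though it may be partial. Wash one tube into PBS or 50 mM sodium citrate, sonicate in three 5 second bursts at low power on ice, and check under the microscope. Filter through 35 to 40 µm mesh before running. If singlets approach 85%, treat the rest identically. Otherwise, repeat the prep, especially for quantitative comparisons, since the surviving singlets may be unrepresentative.

Next time, spin at about 3,000 g for three minutes, resuspend fully in 300 µl water, then drip in 700 µl absolute ethanol while vortexing.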